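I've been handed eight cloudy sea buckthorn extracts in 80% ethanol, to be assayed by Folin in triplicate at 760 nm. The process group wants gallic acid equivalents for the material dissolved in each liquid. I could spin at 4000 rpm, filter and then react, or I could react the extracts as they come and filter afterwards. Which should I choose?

The first route drops some material before anything is measured. That gives a falsely low answer if the dropped part belongs to the quantity being claimed. It's how a crab organ, dissected without its small hormone-rich regions, can appear to have released its store.

For a whole-juice value I'd therefore react first and filter last, because early clearing takes something like a fifth to a third off the Folin result, probably along with the particles.

But this request is for what is dissolved. Compounds held on the solids lie outside it, and letting them react could add colour that I don't want to count. So I'll take the first route: spin, filter, react and read, handling all eight alike and reporting the values as those of the clarified fraction.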